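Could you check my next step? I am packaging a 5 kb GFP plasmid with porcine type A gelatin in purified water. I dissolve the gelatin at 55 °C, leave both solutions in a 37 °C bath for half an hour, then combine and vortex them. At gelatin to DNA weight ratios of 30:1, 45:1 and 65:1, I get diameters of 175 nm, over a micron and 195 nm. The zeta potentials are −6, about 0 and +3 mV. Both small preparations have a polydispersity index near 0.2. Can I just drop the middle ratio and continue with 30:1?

Yes, go ahead with 30:1. Oversized particles can point to a temperature problem when the DNA meets gelatin that is still near 55 °C, because hot mixing gives larger, less uniform complexes. Your solutions spend half an hour at 37 °C before they meet, so that cause is absent. The ordinary reading is right: at 45:1 the particles have almost no net charge, and they clump because they barely repel each other.

Keep your present temperatures. For the working batch, add plasmid at 100 µg/mL to an equal volume of gelatin at 3 mg/mL, and vortex at full speed for one minute. Make a few independent preparations and confirm that they stay around 150–200 nm, with a polydispersity index near 0.2 and a slightly negative zeta potential.

Keep 65:1 in reserve in case you need a positive surface, but do not choose an untested ratio between your two good ones, since the clumping region lies there. If you change the gelatin or move to a buffer, check the mixing temperature and the neutral point again.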